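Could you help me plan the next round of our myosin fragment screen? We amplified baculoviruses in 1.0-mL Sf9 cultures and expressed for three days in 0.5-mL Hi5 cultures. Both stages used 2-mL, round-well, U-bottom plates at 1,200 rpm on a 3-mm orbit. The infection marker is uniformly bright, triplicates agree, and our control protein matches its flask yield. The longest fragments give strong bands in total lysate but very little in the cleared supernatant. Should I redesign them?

Yes, treat this as a solubility problem with those fragments. I would question the culture conditions first if you had shaken these plates at 800-1,000 rpm, where Hi5 and swollen, infected Sf9 can settle and distort a screen. You used 1,200 rpm for both stages, which suits this orbit and these volumes, and your controls behave accordingly. Keep the shaker as it is.

First, run the insoluble fraction beside the total and cleared samples to confirm where the missing protein goes. Check that lysis was complete, and try a higher-salt buffer, since myosin fragments containing tail regions can assemble at low ionic strength.

If they remain insoluble, design several new endpoints near the boundaries of your soluble fragments, avoiding cuts within predicted domains. Where a fragment includes light-chain binding sites, coexpress the appropriate light chains.

Put the new constructs through the same plate workflow in triplicate, with the same control. Rank them by soluble, purified yield and move the best into flasks. The fragments that already behave well can be scaled up now.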